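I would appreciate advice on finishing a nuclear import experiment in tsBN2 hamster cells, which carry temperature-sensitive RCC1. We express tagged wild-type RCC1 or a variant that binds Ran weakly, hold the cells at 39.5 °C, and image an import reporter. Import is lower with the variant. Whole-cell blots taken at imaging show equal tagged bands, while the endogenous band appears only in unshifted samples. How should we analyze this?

Use the standard comparison. Calculate background-corrected nuclear-to-cytoplasmic fluorescence, average it within each independent experiment, and compare variant with wild type. Report a reproducible decrease as impaired function at 39.5 °C.

I would ask for separate depletion if inactive endogenous RCC1 remained and could compete for Ran, exaggerating a weak binder's defect. Your blots show that heating has already removed it, leaving nothing to compete with or assist the variant. Such interference varies between reports, so keep checking that band in your replicates and carry on with these cells.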